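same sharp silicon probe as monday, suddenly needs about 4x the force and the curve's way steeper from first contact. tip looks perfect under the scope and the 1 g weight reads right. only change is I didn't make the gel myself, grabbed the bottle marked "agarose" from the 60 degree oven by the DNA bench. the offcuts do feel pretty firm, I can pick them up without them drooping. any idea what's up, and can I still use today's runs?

You almost certainly used a stronger gel. Agarose for DNA is usually 1 to 2%, against about 0.6% for a brain phantom, and it can concentrate further in the oven. Stiffness rises roughly with concentration squared, so two or three times the agarose could explain your force. The steep start and firm offcuts both fit, and your checks largely clear the probe and sensor.

Ask the owner what's in the bottle, including any ethidium bromide or other stain. Until you know, wear gloves, treat the offcuts as stained gel waste and clean the probe and holder.

To confirm, make fresh gel to Monday's recipe, replace the water lost on boiling, and match the setting time and temperature. A few insertions with the same probe should bring Monday's curve back. If they don't, check the insertion speed and probe alignment.

Today's runs can't be pooled with Monday's or rescaled, because puncture and friction scale differently from stiffness. Keep them labelled as unknown concentration, since comparisons within that gel are still useful, and repeat any you need for the main dataset. If you want them as a stiff gel condition, seal a piece now and measure its modulus.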